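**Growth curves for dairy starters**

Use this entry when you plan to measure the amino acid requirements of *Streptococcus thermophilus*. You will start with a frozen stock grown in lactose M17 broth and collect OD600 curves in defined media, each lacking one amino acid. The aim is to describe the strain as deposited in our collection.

Most people would first adapt cells through several defined-medium overnights. In a related streptococcus, that can select mutants of the fatty acid repressor FabT, so check this species.

1. Sequence *fabT* from the stock and from passages one and three in both media, to locate any change.
2. Use whole cultures, because one colony can hide a mixture.
3. If only defined medium yields mutants, first try M17 preculture, two washes and direct inoculation, to limit generations under selection.
4. Compare assay endpoints with the stock, since those are the cells you measured.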